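Must a molecule be chemically tied down to stay put? Glutaraldehyde reacts poorly with double-stranded DNA, so detergent should strip short DNA from lightly fixed p53 protein. Yet labelled DNA travels with the protein through a cold detergent gel. Whether it is bonded or trapped is unknown.

Similarly, a formalin bath might be expected to wash drugs out of rat eyes. Pigmented eyes can retain most of their drug through brief fixation, for unestablished reasons. In each case, predicted washout would discourage a workable measurement.

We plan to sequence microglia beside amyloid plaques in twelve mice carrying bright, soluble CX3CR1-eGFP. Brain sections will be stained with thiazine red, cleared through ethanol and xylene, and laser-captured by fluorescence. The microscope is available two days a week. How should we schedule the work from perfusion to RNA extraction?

The timetable depends on whether an apparently removable label stays detectable.

| Signal | Threat | Needless response |
|---|---|---|
| DNA label | Detergent | Rejecting the gel |
| Drug | Formalin bath | Dissecting fresh |
| eGFP | Solvents | Fixing the brain |

Scheduling fixation and crosslink reversal would waste time and RNA. These cases share no known mechanism, however, and eGFP has its own requirement. Plain freezing usually leaves it faint, whereas sucrose keeps unfixed cells identifiable and permits RNA integrity numbers above 8. Confirm both on a pilot, then schedule as follows.

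- Perfuse with PBS and 20% sucrose, and soak overnight in 30% sucrose.
- Freeze at −40 °C, and store at −80 °C for one day to six months.
- Section no more than two days before each booking, keeping slides at −80 °C.
- Stain, dehydrate and vacuum-dry for at least an hour, then capture within three hours and lyse.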